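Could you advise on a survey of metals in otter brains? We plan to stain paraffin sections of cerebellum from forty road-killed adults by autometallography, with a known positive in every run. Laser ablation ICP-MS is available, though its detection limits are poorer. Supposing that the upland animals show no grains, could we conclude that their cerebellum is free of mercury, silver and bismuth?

Most people would first ask whether the developer had worked, but your positive sections will answer that.

My concern is that a test for certain compounds would support a claim about whole elements. Whatever lacks the feature that a test recognises gets recorded as missing, however plentiful it is. Genome screening has a similar weakness: a database can overlook a bacterial gene in every carrier, probably because its reference copy comes from another species and differs too much.

Your stain recognises reactive inorganic deposits, and your control vouches only for those. Fish eaters take in organic mercury, so you might declare an exposed population clean.

In the human locus ceruleus, limited evidence indicates that half or more of unstained cases show metal by ablation, most often silver, probably because chemical form matters more than detection limit. Neither that rate nor that metal can be assumed for otters, so this is a suspicion to test. Map adjacent sections from stained and unstained animals, score them independently, and count the unstained ones with metal. Don't screen by ablation either, since it misses sparse deposits. Where both are positive, remove silver from another section with potassium cyanide, following your safety procedures, and restain. Lost grains would support silver, and persistent ones mercury or bismuth.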